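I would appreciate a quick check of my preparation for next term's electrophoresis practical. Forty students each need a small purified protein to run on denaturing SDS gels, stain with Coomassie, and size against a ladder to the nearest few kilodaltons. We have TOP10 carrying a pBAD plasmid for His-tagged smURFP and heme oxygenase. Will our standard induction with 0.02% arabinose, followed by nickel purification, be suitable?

Coomassie bands appear because the dye binds polypeptide, and their position on an SDS gel mainly reflects chain size. Strongly induced smURFP can be largely missing its biliverdin despite heme oxygenase, which matters when you rely on the protein's own color or fluorescence. In that case, a tenth as much arabinose is worth testing.

Your students will see the stain, which reveals empty and loaded chains alike, and biliverdin adds too little mass to matter at their precision. You simply need enough protein, so keep the 0.02% induction and purify as usual.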